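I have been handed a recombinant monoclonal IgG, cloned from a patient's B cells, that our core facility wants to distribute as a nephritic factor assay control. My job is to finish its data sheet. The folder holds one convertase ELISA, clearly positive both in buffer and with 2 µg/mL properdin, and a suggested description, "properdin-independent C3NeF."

So far I only know that it binds. A properdin-inhibited antibody could lose about half its signal at this subphysiological dose and still read positive. I need to add the clone to normal and properdin-depleted serum and measure convertase persistence against matching controls. Strong stabilization in both would justify "independent." Strong stabilization in depleted serum with little in normal serum means inhibited, so I must compare magnitudes. I will then titrate properdin in the ELISA beside functionally typed IgG, since the sparse serum benchmarks may not transfer. Meanwhile, the sheet will say "subtype undetermined."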